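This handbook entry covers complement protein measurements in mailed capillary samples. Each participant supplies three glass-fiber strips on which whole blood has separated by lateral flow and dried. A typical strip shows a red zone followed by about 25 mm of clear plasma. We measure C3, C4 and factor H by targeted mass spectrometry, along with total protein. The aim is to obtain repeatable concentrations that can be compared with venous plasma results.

1. Profile each new device in consecutive 5 mm sections, using triplicates from two or more donors. Adjust the cuts below to where raw recovery per area levels out, because the defaults have limited validation. Repeat for changed blood volumes, unusual hematocrits or short plasma zones.

2. **Remove the red zone and the adjoining 5 mm of plasma.** This step matters most. Although that band looks normal, sampling it alone can nearly double a result, and including it adds about a fifth.

3. Cut again 20 mm from the original red-cell edge and extract the resulting piece whole. Recovery keeps easing downward, which makes small punches sensitive to placement.

4. Convert area to volume with a factor calibrated against paired liquid plasma, since capacity depends on the device.

5. When a replicate's proteins deviate together, calculate response × (mean total protein of the strips / total protein of this strip). Archive raw data, because this removes biological differences in total protein along with strip offsets.

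6. Confirm a coefficient of variation below 20% and review strip-to-liquid ratios for every target across several donors. Excellent overall correlation can conceal individual biases.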